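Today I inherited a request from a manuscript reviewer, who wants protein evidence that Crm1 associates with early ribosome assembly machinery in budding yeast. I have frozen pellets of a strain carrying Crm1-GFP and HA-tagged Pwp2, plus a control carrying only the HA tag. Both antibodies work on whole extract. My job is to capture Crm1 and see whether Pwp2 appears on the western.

Most people would reach for the usual pre-ribosome buffer of Tris, potassium acetate, magnesium, DTT and Triton, since Pwp2 purifies well in it. But Crm1 can lose all its pre-ribosomes there, leaving me a strong bait band and a false negative.

Instead I'll lyse directly in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors and 0.5% NP-40 Alternative. After clearing, I'll dilute the detergent to 0.2%, incubate with 25 µl of anti-GFP beads for two hours at 4°C, and give four washes at 0.2%. GTP-locked Ran isn't required. Merely replacing Triton might fail, because it is unclear which difference matters.

Besides GFP and HA, I'll blot for a known cargo marker, such as the pre-60S adaptor Nmd3. Without cargo, an empty Pwp2 lane means nothing. The case for this buffer is only qualitative, so I'll run the usual one alongside.

A positive result in EDTA won't establish intact particles. For that I'll purify Pwp2 from the 80–90S fractions of a magnesium-containing gradient and probe for Crm1, with light fractions as the control.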